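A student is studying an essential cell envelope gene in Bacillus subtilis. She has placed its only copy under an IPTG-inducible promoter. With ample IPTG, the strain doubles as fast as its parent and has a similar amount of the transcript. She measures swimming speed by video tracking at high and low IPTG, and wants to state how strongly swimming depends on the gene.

**Question 1. Can her two conditions tell her how much the gene matters?**

They tell her only how lowering IPTG changes this strain. Even when fully induced, the gene lacks its native regulation, so the cells may already swim like partial loss-of-function mutants. Normal doubling time and transcript level do not exclude this, because neither measures swimming. Any defect shared by both conditions disappears from her comparison, and it could be most of the gene's effect. How often this happens is uncertain, so she must test her own strain.

**Question 2. What should she build, measure and calculate?**

Above all, she needs the swimming speed of the wild-type parent. She should also build an add-back by integrating the gene, with its native promoter and terminator, into the conditional strain. After finding a low IPTG dose that reduces the transcript while largely sparing growth, she should track all three strains side by side at both doses, in independent cultures.

Let W be the parent's speed at high IPTG, U the conditional strain's speed at high IPTG, and R its speed at low IPTG. If the dose affects the parent, she divides R by the parent's low-to-high ratio. She then reports the baseline effect U/W, the depletion effect R/U and the total effect R/W = (U/W) × (R/U).

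**Question 3. How should she interpret and confirm the results?**

She starts with U/W. If its confidence interval excludes any meaningful departure from 1, her original comparison is adequate for swimming. If U is low and the add-back restores it, the gene affects swimming even when R/U is near 1. Failed rescue suggests a secondary mutation, a faulty add-back or a construct effect, such as altered expression of downstream genes in an operon.

She should repeat the test in an independent transformant, and can look for hidden impairment by exposing fully induced cells to heat or cell wall stress. Even R/W may understate the effect of complete loss.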